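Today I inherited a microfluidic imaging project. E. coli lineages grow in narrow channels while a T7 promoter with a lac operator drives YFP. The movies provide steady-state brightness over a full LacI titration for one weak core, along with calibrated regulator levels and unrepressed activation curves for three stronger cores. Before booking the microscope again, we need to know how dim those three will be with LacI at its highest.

I cannot copy the weak core's floor or assume camera and cell background. Fully repressed T7 promoters leak in proportion to drive x = T/K_A, polymerase level over the core's activation constant, whatever instrument reads them.

I will fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with background β, maximum α, repressor level R and m free. The weak core's plateau, if resolved above background, gives δ = (floor − β)/x. The shared operator lets me reuse δ, K_R and n. Tenfold more drive should leave tenfold more glow above background, which I will check on the strongest core.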